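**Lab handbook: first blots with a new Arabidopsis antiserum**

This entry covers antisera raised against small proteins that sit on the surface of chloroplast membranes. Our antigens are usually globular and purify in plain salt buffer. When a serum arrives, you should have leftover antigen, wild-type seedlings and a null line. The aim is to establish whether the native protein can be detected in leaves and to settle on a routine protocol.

1. Grind and sonicate both lines on ice with protease inhibitors, because some samples will have no heat step to inactivate proteases.
2. Add reducing Laemmli buffer and divide each extract. **Keep half at room temperature for 10–15 minutes and heat half at 95 °C for 5 minutes.** This step matters most, because boiling can erase the band of even a small membrane-associated protein that needs no detergent.
3. Promptly load equal amounts on one gel, with antigen treated both ways. Boiled antigen alone cannot separate heat loss from a poor serum, and a loading control may survive heating that the target does not.
4. Identify the band by its absence from the null line, since unheated proteins can run at unexpected sizes.
5. Adopt whichever treatment gives the stronger specific band, and keep boiling if they tie. Evidence for heat loss in such proteins is thin, so each target needs its own comparison.
6. If both are blank, probe unboiled membranes and spike antigen into unboiled extract to find the detection limit. Record "not detected," since a blank cannot prove absence.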